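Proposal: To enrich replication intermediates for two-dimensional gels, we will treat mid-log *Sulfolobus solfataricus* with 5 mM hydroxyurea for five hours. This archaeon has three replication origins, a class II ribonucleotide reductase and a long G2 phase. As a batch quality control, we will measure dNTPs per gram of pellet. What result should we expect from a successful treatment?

Review: This control measures an intermediate while the process consuming it is being slowed. Intermediates generally back up under those circumstances, provided that production carries on.

Here it probably does, because hydroxyurea appears to spare this reductase. Meanwhile, dead cells add pellet weight after losing their nucleotides. Requiring low dNTPs could thus select your most damaged batches.

I would predict accumulation: roughly two to three times the control dATP, dGTP and dTTP relative to total NTPs, although dCTP can drop by half. Reports are inconsistent, so establish the pattern in a pilot covering all eight nucleotides, viability and DNA content. Replace pellet weight with summed NTPs if these stay proportional to intact cells. If they shift, report amounts per intact cell, as higher NTPs alone would depress every ratio.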